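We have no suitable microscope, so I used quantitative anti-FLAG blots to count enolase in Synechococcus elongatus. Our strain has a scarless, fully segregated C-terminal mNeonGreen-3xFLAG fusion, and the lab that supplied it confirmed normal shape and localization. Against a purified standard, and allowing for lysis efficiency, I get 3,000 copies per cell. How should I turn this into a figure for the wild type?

Estimate about 6,000. This fusion design tends to roughly halve protein abundance in S. elongatus, so an accurate blot inherits the same shortfall as imaging would. Divide your 3,000 by the fraction of wild-type abundance that the tagged strain retains, assuming 0.5 for now. That value is weakly established, and enolase could be unaffected. If precision matters, obtain the fraction by mass spectrometry of shared enolase peptides in whole-cell lysates, using about four parallel cultures of each strain and normalizing to overall protein signal.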